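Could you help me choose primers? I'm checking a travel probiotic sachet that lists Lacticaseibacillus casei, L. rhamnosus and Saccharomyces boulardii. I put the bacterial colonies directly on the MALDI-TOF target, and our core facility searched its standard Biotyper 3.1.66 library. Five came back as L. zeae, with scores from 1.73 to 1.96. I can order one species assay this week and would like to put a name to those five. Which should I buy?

The usual choice would be L. casei, since it is closest to L. zeae and has just one library spectrum, while L. rhamnosus has thirteen. The flaw is assuming that a species with plenty of references always finds them. Under your conditions, weak L. zeae hits are most often L. rhamnosus, so buy that assay, with primers known to exclude L. zeae and L. casei.

While you wait, repeat the spots with 70% formic acid and look down the match lists. If L. casei and L. zeae nearly tie comfortably above 2.0, lean toward L. casei for that isolate.

Run the PCR with known L. rhamnosus as your positive control and L. zeae, L. casei and L. paracasei as negatives. My prediction has a narrow evidence base, so back up positives independently before naming them. Sequencing 16S can do that for L. rhamnosus.

If an isolate is negative although its DNA amplifies, try L. casei and L. paracasei assays, since labeled L. casei is often L. paracasei. Save housekeeping gene or genome sequencing for anything still unresolved.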